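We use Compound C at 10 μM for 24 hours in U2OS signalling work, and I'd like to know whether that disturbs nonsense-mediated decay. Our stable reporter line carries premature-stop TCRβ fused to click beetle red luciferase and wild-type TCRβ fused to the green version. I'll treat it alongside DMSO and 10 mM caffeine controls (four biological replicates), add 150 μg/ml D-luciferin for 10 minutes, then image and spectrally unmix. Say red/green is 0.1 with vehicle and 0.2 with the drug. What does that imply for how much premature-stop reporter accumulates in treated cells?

It implies that treated cells accumulate about twice as much premature-stop reporter, relative to the wild-type reporter, as vehicle-treated cells. Provided the difference holds across your four replicates, that indicates partial inhibition of nonsense-mediated decay under your usual treatment conditions.

The red signal comes from a transcript that the decay pathway destroys, while the green comes from a closely matched transcript that it spares. When decay weakens, more of the red transcript survives to be translated and the ratio rises. The fold change is 0.2 divided by 0.1, which is two, or a 100% increase.

You might wonder whether 24 hours with a fairly unselective kinase inhibitor could move the signal just by slowing growth, lowering ATP or reducing translation. To double the ratio, though, such an effect would have to favour one colour strongly over the other. The two luciferases are nearly identical proteins, use the same substrate and are measured in the same cells at the same time, so these general effects largely cancel. Spectral unmixing deals with the overlap between their emissions.

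The fold change is the number to report, because the ratios themselves also depend on the brightness and detection efficiency of each luciferase. A value of 0.1 therefore need not mean that exactly 10% of the transcript escapes decay. Caffeine should also raise the ratio, confirming that the line responds and giving you a benchmark for the size of the effect.

Normalise each replicate to its DMSO control and give the mean increase with its spread. For your signalling work, allow for the possibility that natural targets of this pathway also rise after 10 μM Compound C for 24 hours, each by its own amount.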